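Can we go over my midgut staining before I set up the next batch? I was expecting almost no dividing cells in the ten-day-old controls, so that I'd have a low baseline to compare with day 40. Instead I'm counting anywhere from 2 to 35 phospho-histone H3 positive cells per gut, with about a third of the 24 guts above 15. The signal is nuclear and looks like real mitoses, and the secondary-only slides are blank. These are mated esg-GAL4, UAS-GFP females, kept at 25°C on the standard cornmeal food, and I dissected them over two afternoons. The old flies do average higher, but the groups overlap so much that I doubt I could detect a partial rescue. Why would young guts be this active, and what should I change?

My best bet is that mating has raised your baseline, and uneven microbial exposure is producing the high counts. Mated females often have several to a dozen or so mitoses per gut, so near zero was optimistic. I'd consider these causes in order:

1. Mating stimulates stem cell division, and remating adds variation. Allow 48 hours with males, then remove them. Virgins are a quieter alternative if used at both ages.
2. Bacteria building up on food provoke gut repair. Keep about 20 flies per vial and flip every two days.
3. Persistent enteric viruses, particularly Drosophila A virus and Nora virus, can drive proliferation in healthy-looking stocks. Test by RT-qPCR and, if positive, rebuild the stock from bleached embryos and retest.
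4. Timing and handling add scatter. Dissect within the same two-hour window, taking flies straight from food.

First, sort your existing counts by vial and afternoon, since clustering would suggest food or handling. Check the GFP too, because patches of large GFP-positive cells in the high-count guts suggest repair after damage. Then run the virus test alongside a day 10 pilot of virgins, mated females and mated females on antibiotics, with about 15 guts each.

If the spread persists, try another genetic background or use the pilot to size the experiment. Expect to need 30 or more guts per group across several vials, scored blind and analysed with a negative binomial model that includes vial.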